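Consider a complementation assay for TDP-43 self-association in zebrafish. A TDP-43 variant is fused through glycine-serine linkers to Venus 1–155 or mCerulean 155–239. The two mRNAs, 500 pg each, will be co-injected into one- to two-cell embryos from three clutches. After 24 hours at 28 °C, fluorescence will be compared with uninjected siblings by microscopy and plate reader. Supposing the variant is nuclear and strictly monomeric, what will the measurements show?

A monomeric variant won't bring the halves together, so I need to ask whether they can find each other unaided. Fragments split at residue 155 do associate spontaneously, particularly with the Venus N-terminal half, and the assembled fluorophore is essentially irreversible. Chance encounters therefore accumulate as signal.

Would that be enough to see? It might stay negligible at very low expression, but 500 pg of each mRNA is a generous dose. I would roughly expect high nanomolar to micromolar protein, with both fusions concentrated in the same nuclei. They also have a day at 28 °C, which favours folding and maturation. Uninjected siblings contain neither fragment, so they measure only autofluorescence and cannot reveal this background.

I expect clear nuclear fluorescence in injected embryos and probably a plate-reader signal above uninjected siblings, although yolk autofluorescence will reduce that contrast. It should recur across clutches and look like self-association even though the variant is monomeric. To measure real association, I would lower the mRNA doses and compare against the variant paired with an unrelated nuclear protein carrying the complementary fragment, at matched protein levels, with wild-type TDP-43 as the positive reference.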